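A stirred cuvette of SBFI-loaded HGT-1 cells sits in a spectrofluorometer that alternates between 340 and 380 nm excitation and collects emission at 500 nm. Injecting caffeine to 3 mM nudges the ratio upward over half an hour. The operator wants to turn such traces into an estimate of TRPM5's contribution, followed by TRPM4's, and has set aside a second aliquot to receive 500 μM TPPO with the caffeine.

Compare suspensions in which each channel has been knocked down with mock and non-targeting suspensions, giving each its own vehicle cuvette. The reason follows from what the detector sums.

SBFI reports sodium regardless of its route. Write caffeine's increment as C + N, where C depends on the channel and N does not. An ideal blocker leaves N. A real one leaves N + X, where X includes unblocked entry and the drug's own effects, so C cannot be recovered. Here X is large: 500 μM TPPO alone approximately matches caffeine, and both together give about twice as much, although caffeine's increment is mostly lost after TRPM5 knockdown. Nicotine contributes a falling baseline to X, and 9-phenanthrol contributes spectral overlap.

Removing a fraction k of the channel's contribution genetically leaves (1 − k)C + N. Measure each response as R(caffeine)/R(vehicle) − 1 at 30 minutes. Then 1 − response(knockdown)/response(control) estimates kC/(C + N), which understates the share when silencing is partial. Verify silencing by qPCR, and run replicate cuvettes from at least four independent preparations.

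Other TPPO doses may act differently, so inject them alone before trusting them.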